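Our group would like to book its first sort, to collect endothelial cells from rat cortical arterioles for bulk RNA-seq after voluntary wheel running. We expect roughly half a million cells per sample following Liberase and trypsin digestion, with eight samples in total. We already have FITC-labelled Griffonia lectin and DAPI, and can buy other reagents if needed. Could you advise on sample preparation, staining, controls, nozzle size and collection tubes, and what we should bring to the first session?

Please buy anti-rat CD31-PE to identify your endothelium. In rat arterioles digested this way, Griffonia lectin can label smooth muscle instead, so you could sequence the wrong cells. This varies between labs, so book a pilot with spare tissue, co-stain with both, and check each sorted population by qPCR for Pecam1, Acta2 and Myh11.

1. Add anti-rat CD45 to exclude myeloid cells, checking that both epitopes survive trypsin. We would sort DAPI-negative, CD45-negative, CD31-positive singlets.
2. Quench the trypsin, remove myelin and stain for 30 minutes on ice in calcium-containing HBSS with 1% BSA. Avoid EDTA when using lectin, as it impairs binding.
3. Wash, resuspend in 300 µL, filter at 40 µm and add DAPI.
4. Use a 100 µm nozzle at about 20 psi.
5. Collect into low-bind tubes containing 750 µL TRIzol LS, up to 250 µL sorted volume.
6. Bring unstained, single-stained and fluorescence-minus-one controls, spare buffer and dry ice.

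For the real samples, balance runners and sedentary controls within each session.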